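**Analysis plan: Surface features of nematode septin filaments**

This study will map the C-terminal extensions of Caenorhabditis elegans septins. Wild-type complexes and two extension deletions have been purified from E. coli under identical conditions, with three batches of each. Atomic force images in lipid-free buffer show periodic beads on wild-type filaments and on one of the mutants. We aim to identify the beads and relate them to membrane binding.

**Primary analysis.** Bead identity will rest on lipid measurements in every batch. Periodicity and loss on deletion will not count as proof of protein, because bacterial lipid bound to an extension predicts both. Such carryover is chemically unconfirmed for septins.

Chloroform and methanol extracts, including buffer blanks, will be screened for bacterial phospholipids and detergent by mass spectrometry. Phosphorus in the washed organic phase will give r, the moles of phospholipid per mole of complex. We will report spike recovery and detection limits.

**Image analysis.** We will score fusion and compare tip-corrected volumes with 1.2 nm³ per kDa of extension.

**Decision rules.** Positive batches will undergo an on-resin CHAPS wash, detergent removal, and repeat checks of r and integrity. Beads will be assigned to lipid if they disappear from intact filaments and return with added lipid. Constant, extension-sized beads with sensitive negative assays will favor protein. Other outcomes will remain unassigned.

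**Binding.** Constructs will be compared only at low, matched r, with affinities reported before and after washing.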